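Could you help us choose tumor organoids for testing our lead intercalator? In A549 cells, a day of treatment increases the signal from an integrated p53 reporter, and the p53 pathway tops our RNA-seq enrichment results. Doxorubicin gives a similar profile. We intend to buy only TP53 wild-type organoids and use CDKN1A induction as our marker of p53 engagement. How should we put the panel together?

Hold the order until you know whether the response needs p53. Nucleosome-destabilizing intercalators can switch on an integrated reporter in its absence, and at least one does this to native target genes, possibly because their promoters have easily displaced nucleosomes. Your reporter and enrichment results could share that cause. Doxorubicin cannot settle the matter, since it damages both chromatin and DNA.

1. Make p53-knockout derivatives of your reporter line, because this comparison decides the question. Pool several clones and verify protein loss after drug exposure, when p53 would be easy to see. Dominant-negative p53 offers a second route.

2. Measure the reporter and target RNAs in both genotypes after a day. Include etoposide, which spares nucleosomes and should activate only the parental reporter, and CBL0137, which should activate both.

3. Space doses tightly, since the response may peak within a roughly threefold window. Follow overall transcription with ethynyl uridine labeling.

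4. Correct for cell number, then calculate treated/vehicle and treated minus vehicle for each genotype. Knockout can lower the baseline several hundredfold, so matching ratios may hide very different outputs. Make sure knockout wells read above background.

5. Treat a response that disappears as p53-dependent. One that remains has an independent component, although p53 may contribute in parental cells.

6. If it remains, fractionate cells and look for histones leaving chromatin or the histone chaperone FACT entering the pellet. Run comet assays and measure γH2AX and p53 serine 15 phosphorylation alongside. Chromatin damage alone should leave these three near baseline.

If induction needs p53, a mainly wild-type panel is reasonable for studying that response. Otherwise, include TP53-deficient organoids, and use CDKN1A as a p53 marker only if its own induction proves dependent. Measure drug sensitivity separately in either case. This effect is documented in few cell lines and findings vary among laboratories, so check it in a matched organoid pair too.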